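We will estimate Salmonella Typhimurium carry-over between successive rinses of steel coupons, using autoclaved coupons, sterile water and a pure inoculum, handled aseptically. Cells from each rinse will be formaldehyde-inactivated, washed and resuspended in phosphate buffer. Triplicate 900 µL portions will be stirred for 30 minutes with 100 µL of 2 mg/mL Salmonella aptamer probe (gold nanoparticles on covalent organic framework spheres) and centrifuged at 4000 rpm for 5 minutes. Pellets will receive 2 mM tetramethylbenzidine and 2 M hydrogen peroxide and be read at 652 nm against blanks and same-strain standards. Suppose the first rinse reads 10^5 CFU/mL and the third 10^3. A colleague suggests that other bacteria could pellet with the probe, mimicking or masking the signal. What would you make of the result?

Let's start at the coupon and ask what can enter the rinse. The steel is autoclaved, the water is sterile and the inoculum is pure. Other bacteria could certainly sediment with the probe in a mixed sample, but here we have no source for them. To rival even the third rinse, a contaminant would need to reach something like a thousand cells per millilitre, and probably far more since the aptamer favours Salmonella. A stray cell during aseptic handling won't do that, and fixation stops further growth.

Next we fix and wash the cells. Formaldehyde may alter the surface that the aptamer recognises, and some cells will leave with each supernatant, along with the residual fixative. If our same-strain standards go through those steps too, the effects largely cancel. Recovery could be somewhat poorer in the dilute rinse, but a twofold difference would shift our answer by only 0.3 log, against an observed two logs.

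Then we add probe and spin. Bound cells come down with the spheres, as will some free cells, but these are all Salmonella and behave the same way in the standards. In the pellet, bound cells change the gold's catalytic activity, and 2 mM tetramethylbenzidine provides ample substrate to report it. We convert that colour into equivalents of the standards' original CFU. Cells still attached to the steel never enter the measurement, so the number describes what each rinse released.

We can take the result as it reads: the third rinse contains about a hundredth of the Salmonella concentration of the first, or roughly 1% as many cells if the volumes match. Carry-over has fallen by about two logs and is still present. Our colleague's concern would matter for environmental or food-plant rinses, but it doesn't explain this result.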